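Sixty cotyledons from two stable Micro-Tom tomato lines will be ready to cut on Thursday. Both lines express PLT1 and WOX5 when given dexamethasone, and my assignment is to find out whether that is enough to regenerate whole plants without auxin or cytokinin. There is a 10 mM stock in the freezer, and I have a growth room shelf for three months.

Delivery could decide my answer. Diluting that stock to 10 µM in the agar would give carpets of globular structures that go no further, and I might wrongly blame the lines. Instead, I will soak medium-equilibrated calcium alginate beads in 10 µM dexamethasone, guessing at two hours, and set one on top of each cotyledon on inducer-free agar. Embryos should be scarcer but capable of maturing. I will look around week four, move cotyledonary ones to plain medium and count rooted plants, since no conversion rate is established.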